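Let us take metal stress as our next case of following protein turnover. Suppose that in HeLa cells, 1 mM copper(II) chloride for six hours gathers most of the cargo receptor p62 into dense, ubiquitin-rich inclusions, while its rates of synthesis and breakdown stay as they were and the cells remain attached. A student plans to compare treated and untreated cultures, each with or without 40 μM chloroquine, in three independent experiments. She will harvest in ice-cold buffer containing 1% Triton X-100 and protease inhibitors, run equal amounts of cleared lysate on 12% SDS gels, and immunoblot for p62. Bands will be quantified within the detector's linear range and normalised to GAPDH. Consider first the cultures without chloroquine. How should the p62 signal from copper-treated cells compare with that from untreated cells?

With synthesis and breakdown unchanged, the treated cells contain about as much p62 as the untreated cells. The blot, however, measures only the p62 that reaches the gel. If the experiment gave a wrong answer despite even GAPDH bands, linear detection and good agreement between repeats, the fault would have to lie in a step that treats p62 differently from GAPDH.

Clearing the lysate is such a step. Cold 1% Triton X-100 dissolves membranes and releases soluble proteins, but it extracts dense assemblies of polymerised p62 and ubiquitinated protein poorly. These sediment with the nuclei and debris and are discarded before they ever meet SDS. GAPDH remains largely soluble, and loading equal amounts of supernatant protein cannot restore what was selectively removed, so the controls would look normal.

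For this loss to be unimportant, the inclusions would have to dissolve almost completely in Triton or stay suspended during the spin. Neither is likely for dense, ubiquitin-rich bodies, and they hold most of the p62. As a rough illustration, if the soluble share fell from 90% to 25%, the band would fall to under a third of the control with no change in the cellular total. Because falling p62 is commonly read as increased autophagy, the result would invite a false conclusion. Chloroquine would not reliably resolve it, since blocking lysosomes does not make inclusions soluble.

The copper-treated cultures should therefore give a markedly weaker p62 signal relative to GAPDH, reflecting transfer into the discarded pellet although turnover is unchanged. The student should lyse whole cells in hot buffer containing about 2% SDS and a reducing agent, with sonication, or dissolve the Triton pellet in SDS and urea and blot matching proportions of both fractions. Total p62 should then be about equal, with a much larger insoluble share after copper.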